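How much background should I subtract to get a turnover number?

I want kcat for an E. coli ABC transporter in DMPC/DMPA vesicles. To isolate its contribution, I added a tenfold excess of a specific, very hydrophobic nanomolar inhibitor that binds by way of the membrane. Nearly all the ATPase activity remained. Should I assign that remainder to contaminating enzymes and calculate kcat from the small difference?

No, you could be subtracting your transporter itself. Such inhibitors can require roughly 30 times more compound in DMPC/DMPA than in native-like lipids, possibly through poor penetration, so expect little inhibition at tenfold even with pure protein. That estimate is tentative, so check it. Reconstitute in POPE/POPG (4:1) too, at the same lipid-to-protein ratio, and titrate both preparations from equimolar to at least 300-fold, with equal preincubation and separate solvent controls. Define background in the lipids where a low dose works, because huge doses may damage the bilayer.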